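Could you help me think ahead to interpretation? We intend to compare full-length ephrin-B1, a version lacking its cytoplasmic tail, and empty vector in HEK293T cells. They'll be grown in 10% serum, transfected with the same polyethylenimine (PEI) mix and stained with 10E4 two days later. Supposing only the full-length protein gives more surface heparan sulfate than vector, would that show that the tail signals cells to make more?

Your inference treats the vector well as a picture of normal cells, although it has been handled in a way that disturbs the quantity you're measuring. Against a falling baseline, whatever holds steady appears to climb.

PEI attaches to heparan sulfate proteoglycans and promotes their removal from the surface. Ephrin-B1 probably slows this process, though that mechanism is inferred from limited evidence. Your supposed result would be surprising, since this protection does not appear to need the tail's last 34 residues with their signalling tyrosines, but it could still mean that your truncated protein reaches the surface poorly or withstands PEI less well, and you might spend months seeking a biosynthetic signal that doesn't exist.

Using one mix throughout can't cancel a loss that one construct opposes. Make Lipofectamine delivery of all three plasmids, plus a control membrane protein, your primary experiment, with the PEI set beside it. Include untreated cells, collect everything together without trypsin, and verify that lipid plus vector leaves staining unchanged. Check that surface expression is comparable across constructs and reagents.

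If full-length ephrin-B1 exceeds both vector and untreated cells with either reagent, you have evidence for higher resting levels and a reason to study synthesis. If it only restores the PEI signal toward untreated levels, report a PEI-dependent effect consistent with protection.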